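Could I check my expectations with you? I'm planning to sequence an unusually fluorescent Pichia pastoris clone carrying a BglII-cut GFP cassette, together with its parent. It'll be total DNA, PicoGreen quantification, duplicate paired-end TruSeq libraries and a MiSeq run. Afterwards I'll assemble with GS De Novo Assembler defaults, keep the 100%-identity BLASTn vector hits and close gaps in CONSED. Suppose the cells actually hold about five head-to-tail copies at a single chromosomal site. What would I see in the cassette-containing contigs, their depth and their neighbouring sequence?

Your cassette is several kilobases long, whereas MiSeq pairs span only hundreds of bases, so the assembler can't distinguish identical copies and will collapse them. Pairs crossing the head-to-tail junctions will link the cassette's end to its beginning. That can look circular, but it is exactly what a tandem array produces.

Could a false join to mitochondrial or other DNA suggest a plasmid? Ligation chimeras do occur, but they are rare and have scattered breakpoints. To mislead you, one would need support comparable to a real junction, at the same position in both libraries. That's very unlikely.

Host-derived parts of the cassette, such as an AOX1 promoter or terminator, matter more locally. They share reads with their native copies, so contigs may break there, and your 100% filter could discard a useful junction contig over one mismatch. Follow read pairs outwards before closing gaps, and use the parent to identify native connections.

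I'd expect one collapsed cassette contig, or a few pieces, at about five times single-copy chromosomal depth, with GFP absent from the parent. Segments also retained at a native locus should approach sixfold. The ends should connect both to each other and to chromosomal sequence from one locus, with the head-to-tail junction at roughly fourfold depth and each of the two flanks at onefold. You shouldn't see a well-supported mitochondrial join. Estimate copy number from GFP or marker depth, since CONSED won't resolve five separate copies. If long homology arms obscure the flanks, junction PCR or long reads will anchor the array.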